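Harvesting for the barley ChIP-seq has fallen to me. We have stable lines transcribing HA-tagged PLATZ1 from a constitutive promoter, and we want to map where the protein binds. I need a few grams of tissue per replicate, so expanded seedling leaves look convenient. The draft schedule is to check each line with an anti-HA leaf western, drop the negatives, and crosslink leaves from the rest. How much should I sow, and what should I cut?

I can't size the sowing until I know where the protein accumulates. In wheat, expanded leaves make tagged PLATZ1 yet blot blank, owing partly to the proteasome. Apices with nodes and early elongating stems give bands, conceivably reflecting a longer protein lifetime. If barley is similar, our schedule would throw out working lines or leave me with little to immunoprecipitate.

I will start with one tray of a transcript-positive line and blot equal protein from expanded leaves, four-leaf-stage apices with their nodes, and just-elongating stems. Each needs a nontransgenic match, and the gel needs an HA-positive lane. A band from transfected protoplasts would not vouch for the leaves.

If leaves are blank, I will treat that line's leaf protoplasts with 50 µM MG132 or DMSO alone and blot at zero, two and four hours. Rescue would show that the line works, though untreated leaves would remain poor ChIP material.

For now I will keep every line, reserve enough bench space for an apex harvest, and commit the bulk sowing to whichever tissue gives a clear band untreated.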